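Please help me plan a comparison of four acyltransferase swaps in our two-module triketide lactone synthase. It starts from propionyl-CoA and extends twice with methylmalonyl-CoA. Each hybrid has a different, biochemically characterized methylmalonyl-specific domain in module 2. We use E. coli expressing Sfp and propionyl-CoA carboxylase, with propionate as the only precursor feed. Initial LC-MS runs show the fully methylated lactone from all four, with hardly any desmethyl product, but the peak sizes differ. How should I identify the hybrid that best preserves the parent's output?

Keep your propionate feed and rank the hybrids by titre. A lack of desmethyl product is hard to interpret when a swapped domain needs malonyl-CoA, because that substrate is scarce in propionate-fed E. coli. Such a domain should be tested with MatC, MatB and malonate. All your donors use methylmalonyl-CoA, however, which your host already supplies. The methylated lactone is the expected product, and extra malonyl-CoA would not help answer your question.

1. Put the four hybrids and the parent in the same vector and host, with identical expression signals. Include an empty vector to identify background peaks.
2. Start at least three cultures of each from separate fresh colonies, and run them together so that batch differences do not affect the ranking.
3. Grow them in rich defined medium to an OD600 of 0.6. Cool to 18 °C, add 0.1 mM IPTG and 20 mM propionate, and incubate for six days. Keep flask size, volume and shaking the same.
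4. Take a small sample the day after induction and compare soluble, full-length synthase by gel or immunoblot. Record the final cell density at harvest.
5. Add an internal standard, extract equal volumes and measure the lactone against a calibration curve. This matters most, because raw peak sizes also reflect extraction recovery and instrument drift. Randomize the injection order and stay within the linear range.
6. Report each mean titre with its spread and as a percentage of the parent's titre. Check whether poor growth explains any low value.
7. Repeat the best two alongside the parent on another day, and choose the one with the highest reproducible output.

For a weak producer with little soluble protein, revisit the junctions. If soluble protein is normal, consider slower catalysis or disturbed contacts between domains. The near absence of desmethyl lactone needs no troubleshooting.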